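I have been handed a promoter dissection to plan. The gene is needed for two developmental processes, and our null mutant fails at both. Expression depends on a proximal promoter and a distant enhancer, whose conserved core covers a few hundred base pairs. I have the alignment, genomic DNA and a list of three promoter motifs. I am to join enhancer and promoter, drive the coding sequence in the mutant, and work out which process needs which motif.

First I will clone the enhancer with a couple of kilobases of native flank on each side, and compare it with a short version before mutating anything. The alignment tempts me to take just the core. But a core that barely does the job leaves no margin, so losing one motif could bring down a process that a longer fragment would sustain. I would then assign that motif too many roles.

Seeing some rescue therefore won't settle my choice. For each intact construct and each process, I will divide the number of rescued transformants by the number scored, with wild type and empty vector alongside. Whichever fragment comes closest to wild type for both processes will carry all three mutations. Good rescue of one process can hide poor rescue of the other.

If a mutation removes both, I will retest it with more flank. The evidence behind this precaution is narrow and gives no universal length, so my own comparison must decide. Before I write "absolutely required", I need to alter the endogenous motif.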